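No band, no rescue: that's what you'd assume after putting the esxB and esxA genes back into *Mycobacterium marinum*. But the bacteria can multiply almost normally in amoebae while EsxA stays invisible on a blot. Growth probably needs very little of it.

Now think of flies injected with a highly lethal bacterium. A mildly impaired mutant can match its parent, probably because it still swamps their defences. Lower the dose until a few survive, and the strains can separate. Both outcomes reach full scale on less than full function.

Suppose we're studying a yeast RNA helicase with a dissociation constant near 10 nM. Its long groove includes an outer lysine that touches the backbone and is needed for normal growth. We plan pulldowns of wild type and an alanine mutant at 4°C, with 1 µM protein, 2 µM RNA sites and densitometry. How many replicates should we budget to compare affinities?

Replicate numbers depend on the expected gap, and a test this easy to pass shrinks the gap. Our band is the growth or the killing, and our RNA concentration is the inoculum. A tenfold affinity loss moves binding by only seven percentage points. Budget for a vanishing band, and you may report no effect.

In the helicase UPF1, removing one conserved backbone contact can barely dim the band while crippling cellular function, probably thanks to the remaining contacts and concentrated reagents. Other labs' results are mixed, so for our enzyme this is a suspicion to test. Pilot a gel shift with trace RNA and threefold protein steps spanning both midpoints. Then choose your replicate number from the scatter in the fitted dissociation constants.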